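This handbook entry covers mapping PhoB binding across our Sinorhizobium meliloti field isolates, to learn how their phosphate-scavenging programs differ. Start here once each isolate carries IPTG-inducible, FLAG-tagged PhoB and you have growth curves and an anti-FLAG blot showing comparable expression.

1. Run replicated ChIP-seq on every isolate at low and roughly fourfold higher IPTG, because extra induction can rescue sites in one isolate but raise background in another.
2. Measure phosphorylation at both doses by Phos-tag. Despite equal expression, it can vary about fivefold, concealing sites in either direction.
3. Using uniform thresholds, score sites as shared when every isolate passes at some dose.
4. Compare individual enrichments alongside phosphorylation, separating promoter from non-promoter peaks, since totals do not measure activity.
5. Check PhoB's behavior in a kinase mutant, because experience across labs is mixed.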